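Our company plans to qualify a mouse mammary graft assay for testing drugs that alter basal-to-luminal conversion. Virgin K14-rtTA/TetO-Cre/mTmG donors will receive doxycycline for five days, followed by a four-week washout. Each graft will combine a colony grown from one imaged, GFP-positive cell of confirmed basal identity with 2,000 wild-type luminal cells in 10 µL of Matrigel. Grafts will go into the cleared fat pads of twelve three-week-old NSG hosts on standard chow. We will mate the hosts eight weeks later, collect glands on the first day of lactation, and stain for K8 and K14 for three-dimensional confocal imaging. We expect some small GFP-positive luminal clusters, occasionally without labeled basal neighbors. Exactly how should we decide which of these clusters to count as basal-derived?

Your decision depends on whether anything other than the basal founder could produce a GFP-positive luminal cell.

In an intact mouse, leaky Cre, lingering doxycycline or K14 activation during pregnancy could label luminal cells directly. Here, neither the wild-type luminal cells nor the hosts carry the reporter, so none of these can create a new green lineage. The same reasoning disposes of host epithelium left after clearing. A mislabeled luminal founder or mixed colony is addressed by starting from one imaged cell of confirmed basal identity.

Should a cluster need a labeled basal neighbor? Reporter recombination is permanent and inherited, whereas proximity is not. Basal relatives can be lost, differentiate or become separated during ductal growth and alveolar expansion. Requiring a neighbor, or a large cluster, would discard true descendants and could bias comparisons between drugs that affect basal survival or proliferation.

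Could the image itself mislead? Lactating tissue autofluoresces, and thin green myoepithelial processes wrap around unlabeled luminal cells. However, your three-dimensional imaging with both keratins should distinguish these from membrane GFP outlining a K8-positive cell. Cell fusion is conceivable, but nothing here suggests it would contribute appreciably.

Count every cluster whose cells lie in the luminal layer, are K8-positive and K14-negative, and have their own GFP-positive membranes through the confocal stack, regardless of size or labeled basal neighbors. I expect the isolated clusters to be true descendants of the basal founder, and I am highly confident in that assignment. It establishes ancestry, although it does not tell you whether conversion occurred in culture or in the graft, or whether each cluster arose from a separate conversion.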